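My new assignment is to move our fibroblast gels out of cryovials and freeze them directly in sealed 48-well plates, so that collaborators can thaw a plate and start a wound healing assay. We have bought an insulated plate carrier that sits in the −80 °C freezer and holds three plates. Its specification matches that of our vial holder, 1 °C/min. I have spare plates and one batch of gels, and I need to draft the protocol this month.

The carrier has no controller, so its cooling depends on its insulation and on what I put inside. Passive devices with matching specifications can be roughly threefold apart in cooling time. I therefore need a temperature trace from inside a well.

I will secure fine thermocouples rated for −80 °C in a center well and a corner well, each with the working volume of freezing medium. With all three plates loaded and the lid sealed, I will follow the intended procedure and record every minute, about four times over. The fall from −10 to −40 °C should last around half an hour. A much shorter fall means adding thermal mass and repeating. The protocol will specify plate count, starting temperature and freezer position.

A good stain one day after thawing will not settle matters, because injury can emerge later as weak secretion, arrested growth and cell death. I will compare pilot plates with unfrozen ones on days one and four for VEGF, total cells and dead fraction. I am extrapolating from sparse evidence to plates, so I will assess edge and center wells separately.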